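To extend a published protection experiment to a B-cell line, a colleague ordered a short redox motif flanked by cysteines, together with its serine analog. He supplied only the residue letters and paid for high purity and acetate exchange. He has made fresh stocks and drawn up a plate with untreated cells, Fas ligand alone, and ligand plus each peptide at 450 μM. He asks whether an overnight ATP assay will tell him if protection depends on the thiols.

The natural first move is to run that plate and compare the two peptides. However, he has probably bought a different compound from the published one. Suppliers leave termini free unless told otherwise, and papers often drop the caps from a peptide's name. With uncapped terminal cysteines at 450 μM, he should anticipate injury instead of protection. Purity, acetate exchange and fresh stocks do not change those ends, and a harmless serine analog would not show that the cysteine peptide is safe.

My advice is to check his paperwork against the published methods. If it shows H- and -OH, he should replace both peptides with N-acetylated, C-amidated versions.

His layout also lacks wells with peptide alone. He should cover about 10 to 600 μM under his overnight conditions, including the old batch, because the harm has been described without supporting data. Viability is 100 × (treated − blank)/(untreated − blank). At doses scoring around 90% or higher, he can add reduced, capped peptide together with ligand, equalize reductant across wells, and measure membrane integrity as well as ATP.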